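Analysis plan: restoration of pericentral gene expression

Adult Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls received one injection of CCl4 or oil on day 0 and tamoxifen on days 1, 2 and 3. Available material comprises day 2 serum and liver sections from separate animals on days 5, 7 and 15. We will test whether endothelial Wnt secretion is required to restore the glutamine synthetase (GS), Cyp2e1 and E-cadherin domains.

Endothelial Wls deletion can prevent detectable injury when it precedes a single CCl4 dose, leaving no repair to assess. Here, tamoxifen began a day after dosing, so both genotypes encountered CCl4 with Wls intact and normal zonation. That source of protection is absent, and the standard comparison of recovery is appropriate.

We will report day 2 ALT/AST, with day 5 histology and perivenous F4/80, as the routine confirmation of comparable injury. An observer blinded to group will measure the GS-positive and Cyp2e1-positive area fractions and the distance from each central vein to the E-cadherin boundary. Fields will be averaged to give one value per mouse.

Each outcome will be modelled by genotype, treatment, day and their interactions, with differences reported alongside confidence intervals. Oil groups will supply each genotype's baseline, accounting for the effect of deletion alone.

Day 15 is the primary endpoint. Perivenous E-cadherin on day 5 is compatible with normal repair. Its persistence, together with low GS and narrow Cyp2e1 after controls have recovered, will be read as failure to restore zonation.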